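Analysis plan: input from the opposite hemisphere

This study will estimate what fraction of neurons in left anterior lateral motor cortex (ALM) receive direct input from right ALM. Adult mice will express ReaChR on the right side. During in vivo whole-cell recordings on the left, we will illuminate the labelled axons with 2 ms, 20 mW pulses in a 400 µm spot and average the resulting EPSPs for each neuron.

Counting every responder is the obvious approach, but late EPSPs are probably relayed locally. In this preparation, 1 mM topical tetrodotoxin abolishes those while early EPSPs persist.

We will therefore treat a subset, confirm spike block, and check the 5 ms ALM cutoff (pre-drug time to 10% of peak) against survival. Because survival without 4-aminopyridine is less secure, we will add 100 µM after responses vanish, keeping it for calibration only if any return. Provided the groups separate, further cells responding before 5 ms will count as inferred connections without drugs.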